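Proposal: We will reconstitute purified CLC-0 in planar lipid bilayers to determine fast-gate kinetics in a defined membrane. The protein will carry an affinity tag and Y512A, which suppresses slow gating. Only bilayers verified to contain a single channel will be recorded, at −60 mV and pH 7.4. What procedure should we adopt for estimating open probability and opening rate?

Review: Overlapping channels would be the standard objection, but your selection rule answers it.

However, a lone substitution is being asked to silence a process, and the intact structure around such a change often keeps it going. A fluorescent reporter with one "essential" splice-site base altered can still light up cells, probably because neighbouring bases sustain recognition. Here, surviving slow gating would add shut time and depress both estimates, which you might blame on the lipids.

In patches at this voltage and pH, Y512A inactivates often, with some closures under 200 ms that mingle with fast ones. I suspect that bilayers will be similar. Look for a tail in the semilogarithmic cumulative distribution of zero-current dwells. If one is present, exclude events exceeding five fast time constants, along with their transitions. This is about 50 ms in patches, but fit your own value. Alternatively, purify C212S, which is much cleaner in patches, and inspect it likewise.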